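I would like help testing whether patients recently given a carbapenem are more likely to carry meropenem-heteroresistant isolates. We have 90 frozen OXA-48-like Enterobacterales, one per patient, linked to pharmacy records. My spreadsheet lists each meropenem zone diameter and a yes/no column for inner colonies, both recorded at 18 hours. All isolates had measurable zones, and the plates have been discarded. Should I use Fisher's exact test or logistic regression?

Repair the outcome column first. Inner colonies can be invisible overnight and evident by 40 hours, so your "no" group may include slow positives. Either test would then partly be measuring how quickly colonies appear.

Recode every "no" as undetermined and retest from the freezer, blind to exposure. Use Mueller–Hinton agar with a 10 µg meropenem disk and a disk of 10 µg meropenem plus 5 µg avibactam. Incubate at 37 °C, measure and photograph at 18–20 hours, and examine the same plates at 40. Carry a susceptible control throughout, repeating any batch in which its zone does not stay clear. Empty control and combination zones make simple drug decay an unlikely explanation for late colonies.

Code same-species colonies at either time as positive, and zones clear at 40 hours as screen-negative. No established miss rate exists that could correct your old column mathematically.

Then use Fisher's test for the crude association, or regression to adjust for confounders. Call the outcome "screen-positive by 40 hours" unless population analysis profiling confirms heteroresistance.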